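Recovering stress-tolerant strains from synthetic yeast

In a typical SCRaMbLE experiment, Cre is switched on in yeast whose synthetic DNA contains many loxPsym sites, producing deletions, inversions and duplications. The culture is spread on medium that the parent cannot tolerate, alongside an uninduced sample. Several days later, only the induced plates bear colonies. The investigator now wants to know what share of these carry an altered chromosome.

Counting them all can overstate that share severalfold. The bare control establishes dependence on induction, but says nothing about unrearranged cells within the treated culture, which are spared the death and slow growth that recombination causes. The size of this error is poorly established across strains and stresses, so it must be measured in each screen.

The remedy has two parts. First, select for an inherited trace of Cre activity together with tolerance. Use a cassette between inverted wild-type loxP sites that expresses URA3 in its starting orientation and LEU2 once flipped. Choose the induction time by following switching and viability, then plate without leucine at the mildest stress that blocks the parent.

Second, genotype a random sample, because a flipped cassette does not guarantee changes elsewhere. PCR across loxPsym sites gives the positive fraction, p. Sequencing several negatives gives the fraction of them that are nevertheless rearranged, q. Report p + (1 − p)q with the counts and uncertainty. This calculation also serves for colonies obtained without a reporter, which remain candidates until tested.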